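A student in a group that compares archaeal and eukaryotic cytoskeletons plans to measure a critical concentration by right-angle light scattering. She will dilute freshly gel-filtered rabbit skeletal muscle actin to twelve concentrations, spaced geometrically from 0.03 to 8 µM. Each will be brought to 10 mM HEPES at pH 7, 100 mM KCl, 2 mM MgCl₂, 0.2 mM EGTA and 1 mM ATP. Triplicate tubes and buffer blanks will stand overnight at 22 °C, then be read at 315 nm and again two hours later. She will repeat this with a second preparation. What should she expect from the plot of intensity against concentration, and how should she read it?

At steady state, the plot should be nearly flat at low concentrations, where monomers scatter little more than buffer, and then rise roughly linearly as additional actin enters filaments. In this buffer the bend is expected near 0.1 to 0.2 µM. Successive concentrations differ by about 1.66-fold, so three or four points should lie below it, although those just above may be hard to distinguish from background.

ATP exhaustion is unlikely, since 1 mM is a 125-fold excess over the highest actin concentration and turnover after assembly is slow. Calcium carried over from a typical storage buffer should be outcompeted by magnesium, helped by the EGTA. Absorption by protein and ATP is negligible at 315 nm, and triplicates should expose stray dust.

The more serious risk is a shortage of filament ends. Nucleation depends steeply on monomer concentration, so tubes at several micromolar will finish within about an hour, while those at 0.2 to 0.4 µM may remain incomplete the next morning. They would then read low and push the apparent threshold upward. The size of this bias is uncertain, but two further hours could produce too little change to reveal it, and a second preparation would probably reproduce it. Starting from filaments avoids the difficulty, because existing ends release subunits until the monomer pool reaches its steady level or the filaments disappear.

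She should therefore polymerize the 8 µM stock first and dilute it into the same buffer to make the series, keeping the overnight incubation and both readings. On linear axes, the critical concentration is where the blank-subtracted baseline meets a line fitted from about 0.2 to 2 µM, which keeps the highest points from dominating the intercept. Agreement between preparations within roughly 0.05 to 0.1 µM would be reasonable for this method.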